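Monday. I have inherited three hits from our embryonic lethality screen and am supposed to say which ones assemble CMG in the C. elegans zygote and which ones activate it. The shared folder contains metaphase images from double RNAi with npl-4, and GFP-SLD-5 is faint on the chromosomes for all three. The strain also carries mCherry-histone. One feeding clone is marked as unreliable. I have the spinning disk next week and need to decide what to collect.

Mitotic chromosomes can lack CMG under npl-4 RNAi whether assembly or activation has failed, so the folder classifies nothing. Perhaps inactive CMG is unstable, but that is unproven. I need to see whether GINS arrives in the first place. Replication starts on chromosomes still compact from meiosis, and unwinding opens them, so either failure should give me a longer look at what is bound.

I will deplete each hit without npl-4 RNAi. My references will be untreated embryos, dnsn-1 RNAi for failed assembly, and the mcm-10 deletion for slow activation.

Timing matters most. I must find the female pronucleus by the polar body and record from the end of meiosis II until it decondenses. Embryos with migrating pronuclei are too old.

For each movie, I will time decondensation and divide chromosomal SLD-5 intensity by nucleoplasmic intensity, letting the references set my thresholds. Delay with bare chromosomes means failed assembly, once I have verified licensing and nuclear GINS. Delay with lingering SLD-5 suggests failed activation, and I will then need to see CDC-45 there too. That tag needs checking, since mCherry can partly impair CDC-45.

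For the unreliable clone, I can tag the endogenous gene with GFP, use GFP RNAi, verify that fluorescence disappears, and move my reporters to mCherry. Negatives could also reflect redundancy, so I will retest in the mcm-10 deletion, looking for a longer delay with CMG still accumulating. I will follow the AB division too, since segregation may first fail there.

Any apparent activator gets a short EdU pulse, although both defects lower incorporation. A strong block should also give no TIM-1 accumulation and few RPA foci compared with rnr-1 RNAi. I will ask whether its own binding requires CDC-45 or GINS, as with known activators, delaying activation if binding is too brief to see.

If a hit proves essential for assembly, any later activation role will stay hidden.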